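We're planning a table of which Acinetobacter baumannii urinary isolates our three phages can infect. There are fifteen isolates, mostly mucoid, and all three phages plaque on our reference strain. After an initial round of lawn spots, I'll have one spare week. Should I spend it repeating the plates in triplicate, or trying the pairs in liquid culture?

Think about what repetition would leave unchanged. If a test needs something beyond the event you care about, true positives lacking it will fail every time. In colour-based DNA amplification tests on food, for instance, a weak reaction can make product yet never become acidic enough to turn the dye.

Your product is new phage, and your colour change is a plaque. For reasons still unsettled, phages can replicate on A. baumannii in broth after giving no effect, or only clearing, on agar. Three matching plates could simply make you confident in a host list that is too short.

Use the week for liquid cultures of all pairs without discrete plaques. Dilute overnight cultures 1:100 into LB, add 10^4 PFU/ml and shake triplicates at 37°C for three days, with daily 1:100 transfers. Carry known-host, phage-only and bacteria-only controls throughout. Don't score by cloudiness, which replication may leave unchanged. Titre daily filtrates on your reference strain, and look for phage persisting well above carryover with clean controls.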